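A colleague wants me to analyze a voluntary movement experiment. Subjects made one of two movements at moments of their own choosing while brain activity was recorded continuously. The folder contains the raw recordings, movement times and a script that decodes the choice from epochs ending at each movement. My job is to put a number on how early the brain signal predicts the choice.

Every epoch ends at a moment the subject picked. The script therefore never sees a promising state fizzle out. Slow activity can then produce a long accuracy ramp while forecasting nothing, and the onset would just reflect its relaxation time.

My main analysis will ignore movement times when placing windows, spacing them evenly through the waits and using only past samples. I'll label the next choice, plus which movement, if any, occurs within each of several horizons. Keeping natural frequencies, I'll measure how much the signal lowers held-out log loss, separately for choice and timing. Only successful horizons count, and I won't regroup by time to movement.

The existing curve needs a null with the same memory, which permuting labels cannot supply. I'll fit a transition matrix to clustered activity, simulate it, and trigger movements from choice-associated states through an independent random gate matched to our event rate. If the script finds a matching ramp there, its onset doesn't demonstrate early commitment.

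These steps remain unvalidated on recordings, so I'll first try them on simulations with known answers.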